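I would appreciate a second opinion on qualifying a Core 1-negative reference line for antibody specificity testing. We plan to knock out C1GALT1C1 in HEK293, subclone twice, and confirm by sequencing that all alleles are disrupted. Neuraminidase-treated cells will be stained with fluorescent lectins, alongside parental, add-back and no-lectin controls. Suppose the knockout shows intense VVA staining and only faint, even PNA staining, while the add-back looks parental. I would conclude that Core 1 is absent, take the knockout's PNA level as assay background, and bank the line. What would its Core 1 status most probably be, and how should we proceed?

Intense VVA staining would show that Tn has accumulated, and the add-back would tie that to your knockout. But VVA would be about equally bright whether Core 1 had fallen by most or all of its original level, so the claim of absence rests on the faint PNA signal.

Could that be contaminating parental cells? Two rounds of subcloning, sequencing and even staining make this unlikely. Masking by sialic acid is addressed by the neuraminidase. What remains is either weak binding to other galactose-bearing glycans, including glycolipids, or a little real Core 1 on every cell. Your no-lectin control measures only autofluorescence and cannot separate these, and calling the knockout's own signal background assumes the thing you want to establish.

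That matters because C1GALT1C1 encodes Cosmc, the chaperone, while the synthase itself, C1GALT1, is still being translated. Without Cosmc most of it misfolds and is degraded, but even a small fraction folding unaided could put some Core 1 on the surface. That would give just this faint, uniform staining, however clean the sequencing. For many purposes it would be negligible, but a sensitive and truly Core 1-specific antibody could bind your negative reference and be wrongly rejected as cross-reactive.

My reading is therefore that the line would be strongly depleted but probably retain a trace of Core 1. I am confident that the proposed data cannot establish absence, and only moderately confident that the residual signal is real.

I would make the reference by knocking out C1GALT1 itself, ideally in your Cosmc clone so that the background matches, and compare the two by PNA after identical neuraminidase treatment. If staining drops further, the Cosmc line retained Core 1 and you should bank the double knockout. If it does not, you have grounds to call that level background, and either line should serve at that detection limit.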